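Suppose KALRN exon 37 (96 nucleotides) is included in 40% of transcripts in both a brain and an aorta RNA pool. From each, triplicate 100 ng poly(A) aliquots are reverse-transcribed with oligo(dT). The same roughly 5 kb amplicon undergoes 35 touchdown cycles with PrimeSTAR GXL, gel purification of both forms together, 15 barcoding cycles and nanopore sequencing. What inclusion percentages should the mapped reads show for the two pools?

Both pools should show about 40% inclusion, with triplicates probably scattering by a few percentage points and no consistent difference between brain and aorta.

Fifty PCR cycles in total make it reasonable to ask whether the shorter, exon-skipped form could take over. That would need an appreciable difference in amplification efficiency, but these products share primers and differ by only 96 bases in 5 kb, or about 2%. With an extension time suited to the amplicon, they should copy almost equally well. As a rough illustration, a 0.2% advantage per cycle for the skipped form, sustained through all 50 cycles, would only move inclusion from 40% to about 38%. The forms are purified together, nanopore sequencing has little preference between such similar lengths, and a 96-base exon is easy to recognise despite read errors.

To create a false tissue difference, a bias would also have to act differently on the two pools. Here the same two molecules start at the same ratio and go through the same steps, so any small shift should be shared.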